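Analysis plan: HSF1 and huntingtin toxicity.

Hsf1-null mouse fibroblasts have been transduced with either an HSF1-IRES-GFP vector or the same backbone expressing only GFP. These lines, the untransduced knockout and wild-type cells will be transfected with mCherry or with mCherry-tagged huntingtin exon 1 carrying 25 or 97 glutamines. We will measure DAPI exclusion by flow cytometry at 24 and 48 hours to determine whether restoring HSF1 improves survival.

Every construct, including mCherry and Q25, will first be scored against its own line's reagent-only wells, as V(construct) / V(reagent without DNA), where V is the viable fraction. Knockout cells may be killed by the controls, so starting with Q97/Q25 or Q97/mCherry could cancel the very deaths that HSF1 prevents. Tolerance in the untransduced knockout will not be taken to cover its GFP derivative.

Transfected samples will be gated on mCherry, and reagent-only samples on the remaining gates. We will check raw baseline viability and repeat the analysis with uniform gates.

Only if mCherry scores near one in all four lines will it become the denominator. Otherwise, we will report reagent-normalised Q97 next to both controls. Such control toxicity has a slim evidence base, so these wells will establish its size here.

If HSF1 relieves control toxicity, we will interpret that as suggesting general protection from expression stress. We will attribute toxicity to the expansion only where Q97 survival falls below Q25 survival.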